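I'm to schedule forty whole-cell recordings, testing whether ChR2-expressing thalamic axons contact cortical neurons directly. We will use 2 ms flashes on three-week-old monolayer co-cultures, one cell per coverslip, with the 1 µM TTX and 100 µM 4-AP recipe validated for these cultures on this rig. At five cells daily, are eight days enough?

My count rests on an inherited recipe that blocks responses and then rescues some. Such recipes can mislead in a new preparation, where both the dose and the need for rescue may differ. In living mouse cortex, micromolar TTX might leave deep neurons firing and inflate the connection count. There I'd use 1 mM topically without 4-AP, since direct EPSPs survive under about 20 mW of light, and book time to calibrate a latency cutoff near 5 ms.

But that problem needs a change of preparation, and I am making none. The recipe was validated on these cultures with these optics, and the bath reaches every cell. I'll book eight days, apply TTX and 4-AP as written, and count the restored responses as direct.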